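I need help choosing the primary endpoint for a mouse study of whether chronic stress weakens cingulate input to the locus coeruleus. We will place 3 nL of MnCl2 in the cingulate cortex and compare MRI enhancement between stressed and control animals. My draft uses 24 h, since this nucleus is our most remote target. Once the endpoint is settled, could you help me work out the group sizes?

Base your power calculation on 6 h instead. Manganese travels about 5 mm/h, reaching the pons within roughly two hours. As the cortical deposit empties, the locus coeruleus tends to fade, even while the nearer pallidus and nigra gain, possibly through relays. At 24 h you could be comparing remnants and miss a real difference. Use 100 × (S(6 h)/S(30 min) − 1), where S is normalized regional intensity. Evidence is thin and stress might alter transport, so pilot both groups at both times, then size the study from that variance.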